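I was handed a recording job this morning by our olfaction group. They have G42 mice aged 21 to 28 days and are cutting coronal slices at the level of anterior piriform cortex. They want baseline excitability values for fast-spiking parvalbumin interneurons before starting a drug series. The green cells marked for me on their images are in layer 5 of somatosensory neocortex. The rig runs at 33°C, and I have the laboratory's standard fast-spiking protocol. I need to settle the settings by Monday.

Is there any reason to doubt what green means here? That worry arises when a line is taken outside the region where it was characterized, especially if the labeled cells become rare or turn up in odd layers. G42 in piriform is such a case, since it marks high-resistance, adapting neurons there. My targets, though, are in somatosensory neocortex, where G42 is established as a marker of fast-spiking PV cells. Having piriform in the same slice changes nothing. I will use the standard protocol.

First, I will locate layer 5 at low magnification, choose healthy green somata, and break in. I will balance the bridge, compensate pipette capacitance, and note resting potential and access resistance.

Second, I will measure passive properties. I expect resistance somewhere around 60 to 80 MΩ and a time constant of a few milliseconds. Current equals the desired deflection divided by resistance, so 50 pA should move the membrane about 3 to 4 mV. That is a sensible increment, and I can average repeated sweeps.

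Third, I will find rheobase. It should be several hundred picoamps, so I will climb in 50 pA steps and refine around the first spike. Then I will continue upward until the firing rate levels off.

Fourth, I will digitize the spiking sweeps at 50 kHz, since half-widths should be near 0.4 ms. I anticipate peak rates around 200 Hz with little slowing through the train.

Finally, I will recheck access, drop unstable recordings under our usual criteria, and summarize resistance, time constant, rheobase, half-width, maximum rate and adaptation by cell and by animal. I will report these as baseline values for G42-labeled neocortical fast-spiking cells. The job needs no extra mouse line or classification exercise, so I can start on Monday.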